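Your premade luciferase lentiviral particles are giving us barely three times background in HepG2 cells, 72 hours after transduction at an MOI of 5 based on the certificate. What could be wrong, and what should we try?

The likeliest cause is a low effective dose, since certificate titers usually come from a more permissive line and HepG2 clumps limit access. Seed well-dispersed cells at 30 to 50% confluence and test MOIs of 5, 20 and 50 with 8 micrograms per ml polybrene. Spin at 800 g for an hour, and change medium the next day.

Transduce HEK293T alongside, using a freshly thawed aliquot. If only HepG2 stays dim, try selection if available, or EF1a if your promoter is weak.

If both are dim, check the assay with known luciferase-positive cells, white plates and fresh substrate matching the enzyme. If that works, suspect particles damaged by warming or refreezing, and send us the lot number and results.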